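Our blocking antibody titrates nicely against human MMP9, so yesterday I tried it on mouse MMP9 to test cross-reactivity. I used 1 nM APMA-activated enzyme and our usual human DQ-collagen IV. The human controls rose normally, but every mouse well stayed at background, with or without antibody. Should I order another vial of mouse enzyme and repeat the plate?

Hold the order. At 1 nM, even active mouse MMP9 reportedly fails to digest human collagen IV detectably, so this plate cannot tell you about cross-reactivity. The evidence is slim, so check your vial on 25 µg/ml DQ-gelatin for 30 minutes, using 1 nM mouse enzyme alongside 0.25 nM human enzyme. If both rise clearly above the blank, titrate the antibody against both on gelatin, comparing each blank-subtracted rate with its antibody-free control. Suspect the vial or its activation if the mouse enzyme fails there too.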